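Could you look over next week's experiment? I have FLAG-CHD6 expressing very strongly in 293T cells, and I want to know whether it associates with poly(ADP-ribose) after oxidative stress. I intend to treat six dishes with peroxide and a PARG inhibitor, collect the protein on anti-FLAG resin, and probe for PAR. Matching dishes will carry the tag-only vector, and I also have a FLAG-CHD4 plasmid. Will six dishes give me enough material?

More dishes are unlikely to help, because abundant CHD6 suppresses PAR production, leaving little to co-precipitate even with PARG blocked. Start by blotting total PAR from CHD6 and tag-only cells given 5 µM PARG inhibitor, with and without 1 mM peroxide, for an hour. If CHD6 flattens the response, provide the polymer yourself. Incubate untreated extracts with biotin-PAR on streptavidin beads for two hours at 4°C, wash, elute, and probe for FLAG. Biotin-only beads and tag-only extract should give nothing, and FLAG-CHD4 must bind before you believe a negative.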